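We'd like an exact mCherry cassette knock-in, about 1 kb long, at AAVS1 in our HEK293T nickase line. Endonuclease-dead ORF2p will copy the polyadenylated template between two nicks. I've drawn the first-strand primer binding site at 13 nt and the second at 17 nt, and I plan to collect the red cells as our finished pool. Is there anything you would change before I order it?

Yes, lengthen both primer binding sites to 30 nt. Your current lengths leave indels in about half of first-strand junction reads, even from sorted cells, while the other junction is nearly clean. At 30 nt, expect about 80% clean first-strand reads at similar efficiency. Going to 50 nt lowers efficiency.

Color cannot show accuracy, and accuracy varies by locus. Here and at every new target, sequence both junctions separately in independent pools, with windows wide enough to retain indels. Keep the design if both indel-free fractions and the yield meet your needs.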